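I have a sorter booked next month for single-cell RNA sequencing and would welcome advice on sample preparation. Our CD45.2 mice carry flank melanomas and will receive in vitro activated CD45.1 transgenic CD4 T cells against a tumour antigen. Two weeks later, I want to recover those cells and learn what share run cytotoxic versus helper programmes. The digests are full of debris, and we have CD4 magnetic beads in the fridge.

Most people would clean up with those beads and sort CD4+ events, but that could remove the very cells you want. Tumour-reactive donors can include a sizeable CD4-negative population within a week, richer in granzymes, better at killing and poorer at making IFN-γ and TNF-α together. Sequencing cannot recover cells discarded beforehand.

Check the purity and CD4 level of your inoculum. At harvest, clear debris without CD4 selection and sort live, single CD45.1+ cells. Draw that gate against a tumour from an uninjected mouse.

Keep CD4 in the stain so you can record the negative fraction, f, without restimulation. Within the donor gate, collect and separately label both subsets. Your overall cytotoxic share is then f times the share among negatives plus (1 − f) times the share among positives. This weighting matters if you load equal numbers.

Pilot this first, because support comes from a single specificity in lung metastases. Confirm that the negatives bear TCRβ and lack CD8, B-cell, NK, myeloid and erythroid markers. Avoid calling them converted unless your input was stringently sorted.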